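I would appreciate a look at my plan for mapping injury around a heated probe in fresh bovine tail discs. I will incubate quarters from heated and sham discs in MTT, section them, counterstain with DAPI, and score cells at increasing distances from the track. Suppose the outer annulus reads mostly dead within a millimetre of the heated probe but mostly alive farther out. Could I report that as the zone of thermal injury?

Yes. Healthy bovine outer annulus does falsely read dead when it is stained directly with Calcein AM and ethidium homodimer-1, because most living cells fail to turn green and vanish from the count. Your assay does not depend on calcein. MTT marks metabolically active cells with formazan, DAPI shows the remaining nuclei, and using them on quarters is the appropriate way to map viability across a disc.

Go ahead with your normal protocol.

1. Incubate heated and sham quarters in MTT under the same conditions, keeping track of their orientation.
2. Section across the probe track, apply DAPI, and capture matching brightfield and fluorescence images.
3. Score cells with formazan as alive and nuclei without it as dead.
4. Plot the percentage alive against distance from the track for both groups.

The sham curve accounts for damage from inserting the probe. Report the band in which heated discs fall below that curve as the thermal injury zone, which in your example would extend about a millimetre from the track.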